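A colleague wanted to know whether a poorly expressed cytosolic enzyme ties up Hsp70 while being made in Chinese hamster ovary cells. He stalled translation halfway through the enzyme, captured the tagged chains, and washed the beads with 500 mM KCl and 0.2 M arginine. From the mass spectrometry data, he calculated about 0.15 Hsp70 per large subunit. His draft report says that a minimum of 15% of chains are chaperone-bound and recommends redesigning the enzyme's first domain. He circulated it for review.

The figure cannot yet be called a minimum, because nothing shows where the Hsp70 is bound. Besides removing chaperones, this wash can detach the 40S while leaving peptidyl-tRNA on the 60S. Ribosomal segments that have lost their partners may then resemble unfolded substrates and could account for all the recovered Hsp70. The redesign should wait for the following work.

1. Identify the particle. Divide each protein's intensity-based absolute quantification (iBAQ) value by the average for large-subunit proteins. The enzyme should be near one. Low small-subunit values together with eIF6, a binder of free 60S, indicate an uncovered interface. This needs only the existing data.

2. Prepare several stall positions in the same way, covering unfolded and folded states. Binding to the enzyme should generally shift as sites appear and are buried. A steady level implicates the ribosome or tag. Plot eIF6 beside it.

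3. Locate Hsp70, which is the most informative step. Move the complexes into HEPES with 100 mM KCl, magnesium and no arginine, then treat with 1 mM DSBU for one hour at 25 °C. Search the crosslink spectra against the enzyme, every ribosomal protein and all co-purifying factors.

4. Examine both ends of each link. Note whether the ribosomal end is by the tunnel exit or on the subunit interface, as with eL24. Links from Hsp70's substrate-binding domain and lid suggest that the partner is held as a substrate.

5. Verify that the enzyme crosslinks to something, such as uL29. Otherwise its lack of Hsp70 links says little.

Occupancy that varies with length, backed by direct links to the enzyme, would support real binding. Steady occupancy with purely ribosomal links should be reported as probable background, with no verdict on cotranslational engagement.

This explanation is inferred from narrow evidence on human ribosomes, so the checks must establish whether it holds in hamster material. Absent links also do not prove absent binding. Learning what happens in the production cells will take milder isolation or an in-cell measurement.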